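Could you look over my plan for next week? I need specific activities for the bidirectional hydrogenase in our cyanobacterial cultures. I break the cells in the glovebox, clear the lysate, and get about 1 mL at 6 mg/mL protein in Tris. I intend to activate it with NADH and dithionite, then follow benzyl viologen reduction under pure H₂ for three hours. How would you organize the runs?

Put the supernatant through an anoxic desalting column, then supplement it with 2.5 mM fresh reduced glutathione. Used directly, an extract can quit after half an hour despite the glovebox, and you could miss about half its peak activity.

That benefit is untested with Tris, pure H₂, or NADH/dithionite activation, so make your first day a check.

1. Keep some supernatant untreated. Load 0.5 mL onto a 5 mL column equilibrated with 25 mL of anoxic buffer, and elute in roughly 2.5 mL.
2. Remeasure protein, split the eluate, and give half the glutathione. Bring all three samples to 0.5 mg/mL.
3. Dilute each elevenfold into H₂-equilibrated mix at 30°C, with 1 mM viologen final, and monitor 545 nm for 200 minutes.
4. Include thiol-only and hydrogenase-free controls. Match the activators in your blanks, since dithionite itself reduces viologen.
5. Compare slopes over 0–30 minutes, 120–150 minutes, and the fastest 30 minutes.

If the combined treatment gives faster, longer-lasting reduction, use it for every culture.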